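Plankton surveys from merchant ships are meant to track how a whole sea changes. Yet the sampled water can appear to cool while its region warms, possibly because routes drift toward colder areas. In general, when the observed portion moves, its movement can pass for change in the whole.

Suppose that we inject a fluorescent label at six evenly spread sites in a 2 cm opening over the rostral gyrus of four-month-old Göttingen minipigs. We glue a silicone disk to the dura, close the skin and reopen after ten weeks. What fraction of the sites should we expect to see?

Both visits rely on one viewing frame, and anything that leaves a frame seems to vanish.

| At sea | In the pig |
|---|---|
| Region | All labelled cortex |
| Shipping route | Opening in growing bone |
| False cooling | False loss of label |

The count may therefore understate how long the label lasts. The analogy gives no direction, but in young Yucatan minipigs, skull remodeling buries lateral cortex within 1–3.5 months while medial cortex stays visible. Suspect the same here, although no fraction can be predicted.

Group injections in the medial half, clear of the sagittal sinus. Map vessels and measure each site's distance from the rim at both surgeries to check the direction in this breed. If sites are missing, extend the hole where their vessels lead, suspecting the lateral rim first.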